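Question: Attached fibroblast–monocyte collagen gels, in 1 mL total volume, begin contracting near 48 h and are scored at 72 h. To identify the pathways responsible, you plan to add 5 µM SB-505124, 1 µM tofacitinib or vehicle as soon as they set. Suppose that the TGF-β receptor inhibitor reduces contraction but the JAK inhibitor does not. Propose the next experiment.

Model answer: Two pathways are being judged on one timetable, although they could contribute at different points in a lengthy process. A shared starting time can favor one inhibitor over another, so success with the first does not validate the schedule for the second.

It would be a mistake here to conclude that TGF-β acts without JAK. In these gels SB-505124 is effective at 0 h but not at 24 h, whereas tofacitinib fails at 0 h and largely blocks contraction at 24 h. TGF-β may initiate events that other cytokines continue, though why early tofacitinib fails is not known.

I would next cross both drugs with both addition times, using triplicates per donor and matched vehicle. Delayed gels would stay drug-free for the first day, then be dosed without a medium change, using 10 µL of 100 µM stock for tofacitinib. Since the timing evidence is limited, I would check that vehicle gels were still uncontracted at that point. I would judge JAK's contribution from the delayed arm, comparing paired donor means with vehicle at 72 h.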